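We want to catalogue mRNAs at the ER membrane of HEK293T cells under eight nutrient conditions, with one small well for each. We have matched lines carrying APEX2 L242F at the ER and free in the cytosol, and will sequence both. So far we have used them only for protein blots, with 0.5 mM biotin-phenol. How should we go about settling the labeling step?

Background from the surrounding cytosol is the obvious hazard, and your second line already provides the reference for it. Less obvious is that everything you know about this reaction comes from watching a product you no longer want.

Conditions judged by one output need not serve another. They may make too little of it, and the old readout cannot show whether a stronger reaction is collecting the right things. For you, staying at the protein dose would sacrifice RNA from wells that have little to spare. Tuning by blot would lead you to 5 mM biotin-phenol, which looks best there but captures substantially more off-target RNA, blurring the map you are after.

The probe that tolerates a tenfold increase happens to be biotin-aniline. At 5 mM it improves RNA recovery while remaining spatially specific, and by itself it hardly harms the cells. Give both lines that dose in medium for 30 minutes at 37°C, followed by 1 mM peroxide for 10 seconds, which with L242F yields nearly as much as a minute. Quench and extract straight away. Before committing all eight conditions, try 0.5 and 5 mM side by side and judge them by RT-qPCR. You want greater recovery of a secretory mRNA, with no fall in its recovery relative to XIST.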